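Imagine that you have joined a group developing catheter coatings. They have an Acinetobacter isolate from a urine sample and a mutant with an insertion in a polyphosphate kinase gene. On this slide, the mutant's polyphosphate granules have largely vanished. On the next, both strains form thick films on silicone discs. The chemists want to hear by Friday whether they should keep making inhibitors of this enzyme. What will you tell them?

Tell them that you first need to count the copies. Those missing granules identify a major supplier of polyphosphate, but a minor supplier could be controlling the film. Acinetobacter baumannii carries two PPK1 enzymes. Take away PPK1B and polyphosphate drops while biofilm stays. Take away PPK1A and biofilm drops while polyphosphate stays. One knockout can therefore miss an inhibitor's entire effect.

So search the genome by protein similarity, including PPK2, and test a mutant of each copy, matched for phase variant and passage. Never discard one because its polyphosphate looks normal. If every film is intact, combine the mutations.

Next, give every strain vehicle or an inhibitor verified against each isoform, at a dose that permits normal growth. Fit genotype, treatment and their interaction. You want a mutant that resembles the treated parent and responds no further, although the assay could read lower. Confirm it by complementation.

Duplicate PPK1s appear rare, and laboratories have had mixed results, so check this isolate before promising anything. The finished coating will need its own test.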